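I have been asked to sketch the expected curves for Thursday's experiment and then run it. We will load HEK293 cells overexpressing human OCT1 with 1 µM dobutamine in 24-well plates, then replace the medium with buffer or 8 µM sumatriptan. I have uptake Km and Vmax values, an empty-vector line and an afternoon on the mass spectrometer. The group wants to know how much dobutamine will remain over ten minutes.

My first instinct is to draw slightly faster efflux with sumatriptan, scaling trans-stimulation by S/(Km + S). But that occupancy, under 20% here, describes only the outer face. Sumatriptan can inhibit dobutamine efflux well below its uptake Km. I will draw its curve above buffer, about twice as high by two minutes and staying near that ratio through ten.

First, I will estimate internal exposure as Vmax × S/(Km + S), multiplied by time and divided by cell water. An illustrative influx of 300 pmol/min/mg into 6 µL/mg gives up to 50 µM in a minute, so blockade from inside is plausible.

Second, I will test uptake with 2 µM probe and 20 µM partner, then swap roles. Percent inhibition is 100 × [1 − (treated − empty vector)/(untreated − empty vector)]. Finding no inhibition would still leave room for a large efflux effect.

Third, I will keep values outside 0 to 100%. Reproducible negatives mean enhanced accumulation and support my sketch, while values above 100% may mean stimulated efflux. I will confirm any enhancement across roughly 0.3 to 50 µM of both drugs.

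Fourth, I will preload for 60 minutes, wash twice, add buffer with or without sumatriptan, and report treated-to-buffer retention at 2, 5 and 10 minutes.

Fifth, I will add zero and 30-second samples. With equal loading, a twofold gap at two minutes means controls have already lost at least half. Single-exponential decay gives ln(ratio) = (k_buffer − k_treated) × t, so a jump followed by a plateau needs another model.

Finally, I will repeat efflux in empty-vector cells and measure intracellular sumatriptan.

The doubling rests on narrow evidence, and the site of inhibition is unproven. If our expression is low or passive diffusion dominates, I should see less.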